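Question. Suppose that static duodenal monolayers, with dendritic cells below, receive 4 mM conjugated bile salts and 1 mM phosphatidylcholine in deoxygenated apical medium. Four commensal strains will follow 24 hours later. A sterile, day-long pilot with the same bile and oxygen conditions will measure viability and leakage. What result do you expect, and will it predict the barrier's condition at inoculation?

Model answer. The pilot omits part of the eventual culture, and artificial surroundings can exaggerate vulnerability. Wheat that resists the fungal disease bunt outdoors, for instance, can fail after artificial chilling and greenhouse growth. In hypoxic gut cultures, bile and commensals can each destroy an epithelium that survives both together, so doses for simultaneous exposure must be chosen with both present.

Here, however, the question concerns the day before bacteria arrive. Whatever protection they might offer afterwards cannot change it, and the pilot reproduces that day exactly. Expect extensive death and leakage. Run the pilot as planned, and accept its verdict on the barrier at inoculation.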